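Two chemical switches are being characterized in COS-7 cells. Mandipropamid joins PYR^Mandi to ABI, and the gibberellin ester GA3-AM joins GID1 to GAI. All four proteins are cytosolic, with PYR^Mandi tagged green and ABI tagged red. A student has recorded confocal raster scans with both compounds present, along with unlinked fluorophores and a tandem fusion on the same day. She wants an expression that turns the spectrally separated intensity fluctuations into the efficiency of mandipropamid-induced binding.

The second switch uses GID1, which is unrelated to PYR^Mandi. Cross-talk is a concern when an engineered receptor meets its parent's ligand, as when micromolar ABA-AM, an abscisic acid ester, weakly activates PYR^Mandi. The gibberellin and mandipropamid systems are orthogonal, so the ordinary derivation applies without an extra dose search.

Suppose the observation volume holds, on average, Ng green molecules and Nr red molecules, including Nc complexes. Molecule counts follow Poisson statistics, so their variance equals their mean. Apart from a shared geometric factor, the autocorrelation amplitudes are therefore Gg = 1/Ng and Gr = 1/Nr.

Only complexes make both channels fluctuate together, giving a cross-correlation amplitude of Ggr = Nc/(Ng × Nr). It follows that Ggr/Gg = Nc/Nr and Ggr/Gr = Nc/Ng. The larger ratio, R, is the bound fraction of the scarcer partner.

Background and incomplete fluorophore maturation distort this scale, so calibrate it with the controls:

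Efficiency = (R − Runlinked)/(Rtandem − Runlinked).

She can calculate this for each cell and attribute the induced binding to mandipropamid.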